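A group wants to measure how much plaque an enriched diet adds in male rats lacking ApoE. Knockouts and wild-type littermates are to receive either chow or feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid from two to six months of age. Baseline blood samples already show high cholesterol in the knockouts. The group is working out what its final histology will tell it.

Plaque accumulates over months, so a final measurement exists only if the rat survives that long.

Circulating lipid changes at a rate equal to input minus clearance. Wild-type rats clear enough to tolerate this feed for months. Without ApoE, remnant clearance is poor, and the same input probably causes acute overload. Every knockout may die suddenly within two weeks, apparently from lung edema. It follows that wild-type survival cannot validate the diet.

Since genotype limits clearance, input must fall. Chow already yields mild root lesions by six months. For more disease, consider a 15% fat Paigen diet or a Western diet without cholate.

No safe threshold is known, and laboratories' findings conflict, so survival must be tested locally. Feed a few knockouts the candidate for four weeks or longer, inspecting them at least twice daily and measuring lipids at baseline, near day five and weekly. Persistently steep increases require withdrawal, labored breathing requires euthanasia, and edema or emboli rule the diet out.

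Finally, average 100 × stained plaque area / root area over ten sections per rat. The difference from chow-fed knockouts estimates the added disease.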